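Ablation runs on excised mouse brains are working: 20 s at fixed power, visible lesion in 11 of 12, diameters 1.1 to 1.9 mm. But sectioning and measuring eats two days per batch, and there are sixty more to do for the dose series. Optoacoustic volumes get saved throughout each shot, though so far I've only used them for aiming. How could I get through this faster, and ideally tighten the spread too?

Try sizing the lesions from your saved volumes. In brain near 780 nm, heating raises the signal, but coagulation can turn it downward mid-shot, probably because scattering starves the core of light. A brightness threshold could therefore miss the core. This may not hold in your setup, so check your twelve sectioned brains first.

1. Normalise for pulse energy and compute fractional change from baseline. Average in 0.25 mm ellipsoidal shells matching the focal shape.
2. Fit each shell with A(1 − exp(−t/τ)), using sonication frames only. Flag clear rises that are interrupted, starting with R² < 0.95. The outermost flagged shell brackets the boundary.
3. Tune that threshold against your measured diameters, leaving out one brain at a time. The failed shot should read negative.
4. Expect coarse ranges that may run small. If they resolve your dose steps, section only one in five of the sixty, covering all doses.
5. To tighten the spread, try stopping at set times after the focal downturn, making that your dose variable. Alternatively, if the early rise predicts diameter, use a brief, low-power test shot to adjust power for each brain.

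Also standardise starting temperature, time since excision and focal depth, and degas the buffer, since bubbles could explain both scatter and the miss.

If there is no downturn, record 60 seconds of cooling and calibrate the lasting change in either direction. Failing that, cut fresh slices through the focus and photograph the pale lesion beside a scale. Staining in 2% TTC at 37 °C for 15 minutes improves contrast in freshly excised brains.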